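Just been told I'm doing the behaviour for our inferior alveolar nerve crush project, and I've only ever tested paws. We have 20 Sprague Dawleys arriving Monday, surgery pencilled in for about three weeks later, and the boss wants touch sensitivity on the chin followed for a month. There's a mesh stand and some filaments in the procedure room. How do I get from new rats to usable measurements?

Spend the three weeks on habituation and baselines, and expect numbness first after a crush, with recovery or hypersensitivity later.

1. In week one, allow several days to settle, then handle daily. Check the filaments on a balance, covering about 0.02 to 40 g.
2. In week two, habituate for 15 minutes daily to a small cage or loose towel hold, whichever gives better chin access. Alternatively, from week one, spend about 12 days training them to rear and eat biscuit continuously from your fingers, exposing the chin. Feeding thresholds often exceed 15 g, so keep hunger constant and check there is room to detect numbness.
3. In week three, take three baselines. Touch each side of the chin, avoiding whiskers, in ascending forces 30 seconds apart. Threshold is three withdrawals or face wipes in five.
4. Randomise to crush or sham, balancing baselines, and test blind on days 3, 7, 14, 21 and 28. Compare each side with its baseline and shams, since the uninjured side's threshold may rise, mimicking hypersensitivity opposite.

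Baselines must sit below your top filament to reveal numbness. Decide beforehand how to score nonresponders.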